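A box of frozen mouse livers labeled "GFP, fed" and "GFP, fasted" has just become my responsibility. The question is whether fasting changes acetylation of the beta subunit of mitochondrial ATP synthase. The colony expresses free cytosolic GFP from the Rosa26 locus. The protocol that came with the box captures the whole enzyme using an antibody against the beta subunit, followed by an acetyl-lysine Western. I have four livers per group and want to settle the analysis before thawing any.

A rushed answer would call a darker band more acetylation when I might simply have recovered more enzyme from that liver. I need signal per unit of beta subunit.

The GFP on the labels also makes me check the choice of bait. If GFP were fused to the end of the beta subunit, it could suppress acetylation even in healthy animals with assembled enzyme. I would then need untagged beta subunit, brought down through another member of the complex. In these mice, however, GFP is a separate protein made from a separate locus. The target has its natural ends, and the capture antibody arrives only after extraction. I can follow the existing protocol.

1. I will process fed and fasted samples together, keeping them cold with protease inhibitors and deacetylase inhibitors, including nicotinamide for sirtuins.
2. I will prepare mitochondria-enriched fractions, solubilize them in mild detergent, and clear the extracts.
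3. I will incubate equal amounts of protein with the antibody beads, include an irrelevant IgG control, and wash and elute everything alike.
4. Part of each eluate will go on a silver-stained gel. The alpha and beta subunits run close together, so I must see that they separate and verify the beta band by mass spectrometry. Crosslinking the antibody to the beads beforehand will limit heavy chain in that region.
5. I will blot the remainder for total beta subunit and with two independent acetyl-lysine antibodies, which may see different sites.
6. For each mouse, I will divide the background-corrected acetyl signal by the total beta signal, staying within the linear range, and then compare groups.

If the ratios differ consistently, I will report that fasting changes detectable acetylation of the native subunit. There is no reason to find another bait or mouse line.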